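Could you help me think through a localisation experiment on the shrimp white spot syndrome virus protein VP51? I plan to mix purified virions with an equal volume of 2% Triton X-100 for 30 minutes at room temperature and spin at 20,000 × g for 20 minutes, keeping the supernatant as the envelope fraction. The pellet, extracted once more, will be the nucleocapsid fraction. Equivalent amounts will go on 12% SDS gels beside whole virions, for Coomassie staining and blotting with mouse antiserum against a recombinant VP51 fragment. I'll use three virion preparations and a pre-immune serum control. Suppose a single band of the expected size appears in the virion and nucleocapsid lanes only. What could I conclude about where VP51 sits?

You could conclude that VP51 is a structural protein of the virion associated with the nucleocapsid, provided the three preparations agree and the pre-immune blot is blank.

Could an envelope protein simply have stayed stuck to the pellet? That would require essentially all of it to resist two extractions. Your final 1% Triton is roughly 60 times its critical micelle concentration and readily dissolves this envelope. Incomplete extraction would normally divide a protein between supernatant and pellet, whereas you have equivalent loadings and no signal in the supernatant. Your Coomassie gel also shows how well the separation worked, since the abundant envelope protein VP28 should have moved into the soluble fraction. Carry-over is therefore a poor explanation for this pattern.

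The band in whole virions establishes that VP51 is packaged, its size supports the antiserum's specificity, and its retention after the envelope is removed places it with the nucleocapsid. I would report it as nucleocapsid-associated, which covers both a capsid subunit and a protein tightly bound to that structure.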